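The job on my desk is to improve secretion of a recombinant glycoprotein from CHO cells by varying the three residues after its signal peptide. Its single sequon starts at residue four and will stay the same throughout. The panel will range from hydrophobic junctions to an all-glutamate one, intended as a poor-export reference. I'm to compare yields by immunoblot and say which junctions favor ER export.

Yield alone won't tell me why a junction performs badly. With Cab45 translated in vitro, three glutamates in this spot leave signal cleavage working but prevent glycosylation of the unchanged sequon. If that happened to our product, I could mistake the consequences of a missing glycan for weak export signaling.

I can't assume it will happen in CHO cells. Published results vary by lab, and there are acidic junctions that glycosylate perfectly well. So I'll test the panel, including lysates, because the medium shows only what got out.

Each variant goes on a long gel beside the parent, with and without PNGase F. Once I've seen the parent shift down, an equal shift tells me that the variant has its glycan. A reduced or absent shift, ending level with digested parent, tells me that it was cleaved but is short of a glycan.

I'll rank the fully glycosylated variants directly against the parent. The others I'll rebuild with Asn-to-Gln and compare with an Asn-to-Gln parent before saying anything about their export.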